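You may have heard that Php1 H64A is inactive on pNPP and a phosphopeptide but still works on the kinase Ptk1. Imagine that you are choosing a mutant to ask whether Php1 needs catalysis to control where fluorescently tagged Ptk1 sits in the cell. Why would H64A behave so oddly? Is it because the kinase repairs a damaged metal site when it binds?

H64A does dephosphorylate Ptk1 in vitro, about as fully as wild type at the endpoint, but the reason is unsettled. The histidine probably holds a metal. Perhaps the kinase reaction depends less on it, or perhaps a generally slow mutant manages the few turnovers needed when enzyme is plentiful.

Its activity in cells is unknown, so restored localization would not demonstrate scaffolding. Choose R158A, which is inactive on Ptk1 too. Confirm that your preparation leaves Ptk1 phosphorylated where wild type strips it, then complement with each and image the cells.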